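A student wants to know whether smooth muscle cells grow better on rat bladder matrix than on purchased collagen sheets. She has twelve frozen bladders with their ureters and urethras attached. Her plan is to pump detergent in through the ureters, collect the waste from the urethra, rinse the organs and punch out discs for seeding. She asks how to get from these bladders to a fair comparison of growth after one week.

**What should she change first?**

She should cut off each bladder's apex before pumping, so detergent drains freely. If fluid pools, she should clear or widen the hole.

**Wouldn't a full bladder get cleaner?**

No. Urethral drainage fills the organ, leaves roughly two to three times more DNA, thins the wall and loses much of its collagen and glycosaminoglycan.

**How would that affect her growth comparison?**

Poor growth could reflect processing damage or leftover debris. Before seeding, she should check DNA, matrix content and thickness against native bladder, and test an extract for cytotoxicity.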